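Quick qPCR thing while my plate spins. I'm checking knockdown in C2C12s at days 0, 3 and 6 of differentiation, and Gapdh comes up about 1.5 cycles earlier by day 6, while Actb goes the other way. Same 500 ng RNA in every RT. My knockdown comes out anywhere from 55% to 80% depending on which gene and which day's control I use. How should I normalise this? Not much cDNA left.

I'd drop both Gapdh and Actb, and compare each knockdown with its own day's control. Their drift is expected, since myotubes become more glycolytic and switch from cytoplasmic to muscle actin. A 1.5 cycle shift is nearly threefold, easily enough to explain your spread.

First, use the data you have. With equal RNA input, calculate the fraction remaining as 2^-(target Cq in knockdown minus target Cq in same-day control). This is a reasonable provisional figure, though it won't correct for RT variation. Then check whether Gapdh and Actb differ between knockdown and control within each day. If both agree within about 0.5 cycles, same-day normalisation to their geometric mean is defensible, and you may not need another plate.

If they differ, your knockdown may be altering differentiation. Try Csnk2a2 and Ap3d1, or Tbp and Rplp0 if those are on hand, and use the geometric mean of two that hold steady across days and treatments. Test them on control and knockdown from days 0 and 6 before committing the rest.

To stretch the cDNA, dilute an aliquot a further fivefold and run 10 µl duplicates, provided the Cqs stay below about 30. That costs roughly 2.3 cycles. Report knockdown separately for each day, because it can really fade by day 6, especially with siRNA.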